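Some E. coli K-12 lysogens carrying the O104:H4 outbreak Stx2a phage or a close relative double as fast as their phage-free parent in plain LB, then lose optical density (OD) early in stationary phase. With no inducer added, they end at roughly 10–30% of the parent's 24-hour OD. Doubling time alone misses this crash, and final OD alone makes it look like poor growth, as though the cells could not use the medium.

Prophage induction and lysis are the likely cause. In at least one such lysogen, the phage-to-chromosome copy ratio rises thousands-fold overnight in LB. Its yield is also reduced in minimal media, modestly on glucose and severely on some other carbon sources. There, the ratio does not rise on glucose and rises only tens-fold on several other sources, without tracking the defect. Those reduced yields likely reflect a separate metabolic cost of carrying the prophage, so judge each medium separately.

1. Identify your phage, and do not assume that every Stx2a phage causes a crash. In uninduced K-12 cultures, toxin-deleted phages of the outbreak phage's replication type (Eru1) can be released in abundance, whereas toxin-deleted 933W can be undetectable. Phage release alone does not show whether OD falls. With other phages or hosts, including native pathogenic strains, the crash is unproven but still worth checking for.

2. By default, record the whole curve. Under suitable containment, grow lysogen and parent in triplicate for 24 hours in each medium, saving samples of the exponential starter and final culture. If the lysogen's OD falls clearly from its peak and the parent's does not, do not use final OD as a measure of growth. If it holds up as well as the parent's, treat those conditions as free of the crash.

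3. Before calling any low yield metabolic, compare the copy ratio in the final culture with that in the starter. One workable recipe is to boil 50 μL of culture for 10 minutes, run qPCR for stx2a against gapA, and calculate the change by ΔΔCt. Use another phage gene if stx2a is deleted. This is semi-quantitative and gives no threshold at which induction starts to lower yield.

If OD falls and the ratio rises thousands-fold, report a crash with likely phage-driven lysis. If OD falls with little or no rise, use viable counts and microscopy to look for clumping or another kind of death. Pursue a metabolic explanation when yield is low without a crash and the copy ratio stays flat or does not track the defect across media.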